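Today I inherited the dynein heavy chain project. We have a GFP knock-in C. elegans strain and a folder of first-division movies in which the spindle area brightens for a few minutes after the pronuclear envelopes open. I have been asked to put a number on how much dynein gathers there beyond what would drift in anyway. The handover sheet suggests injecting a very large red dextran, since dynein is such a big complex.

My denominator has to enter without accumulating, and dextran fails that requirement in these embryos. Going bigger probably won't help, since different sizes pile up at about the same time. Any f-fold buildup would shrink my answer f-fold, possibly erasing dynein's enrichment.

I'll start with red polyethylene glycol (PEG), then pick a size that pronuclei exclude. The case for PEG is still slim, so I want to see its spindle-to-cytoplasm ratio flatten near one myself. Only then will I divide normalized dynein intensity by normalized PEG intensity over that plateau.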